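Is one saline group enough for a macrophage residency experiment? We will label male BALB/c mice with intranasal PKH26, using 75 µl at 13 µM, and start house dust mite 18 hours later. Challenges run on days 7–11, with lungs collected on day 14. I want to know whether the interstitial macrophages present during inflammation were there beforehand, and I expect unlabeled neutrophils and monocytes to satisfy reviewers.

Add harvests inside the challenge week and look at dendritic cells. In your model, the CD11b-positive dendritic cell gate goes positive temporarily, while the cells you propose showing remain essentially negative. Your figure would make the label seem more selective than it is.

I'd pick day 8, when macrophage numbers surge, and day 12, although neither is an established labeling peak. At each, take dyed allergen mice, dyed saline mice and undyed allergen mice, using the last to place your cutoff. Three or four per group is only a screen, and a single blank day is inconclusive.

Gate all populations before displaying PKH26. Your interstitial macrophages share CD11c, CD11b and MHCII with dendritic cells, but calling macrophages CD68-high and dendritic cells CD68-low is workable. Where dendritic cells are positive, try CD64 and MerTK too, and make sure your conclusions survive.

You also need an early harvest. Your dose labels around 80% of both interstitial and alveolar macrophages. A later interstitial drop can reflect recruitment or dye dilution. Show reviewers counts and percentages for each compartment relative to its own start, with dendritic cells gated out.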